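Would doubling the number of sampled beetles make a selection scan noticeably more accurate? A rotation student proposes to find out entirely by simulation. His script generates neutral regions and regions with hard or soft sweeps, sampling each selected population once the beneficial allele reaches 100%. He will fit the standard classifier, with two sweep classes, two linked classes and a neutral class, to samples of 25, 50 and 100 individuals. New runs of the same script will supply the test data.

The thing to look for in a design like this is an allele still segregating at sampling. Classifiers taught only finished sweeps can put partial hard sweeps in a linked class, though groups differ in what they find, and I would ask for a trial on simulated ones if any could occur. His script samples at 100%, so none can.

The five labels thus cover everything he will test. He should use equal replicate numbers at each size and plot per-class accuracy with confidence intervals. I recommend running the project as written.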